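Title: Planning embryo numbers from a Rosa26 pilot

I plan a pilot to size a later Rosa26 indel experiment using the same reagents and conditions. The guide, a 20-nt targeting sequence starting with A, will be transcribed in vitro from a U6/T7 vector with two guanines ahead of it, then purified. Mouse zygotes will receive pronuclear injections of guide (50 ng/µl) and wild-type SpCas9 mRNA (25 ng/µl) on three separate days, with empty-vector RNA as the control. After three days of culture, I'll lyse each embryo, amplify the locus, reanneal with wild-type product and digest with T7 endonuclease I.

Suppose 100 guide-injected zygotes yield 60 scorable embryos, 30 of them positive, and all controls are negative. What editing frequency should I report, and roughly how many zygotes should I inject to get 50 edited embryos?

Let's start with what the pilot is calibrating, which is a later experiment using the same guide, concentrations and injection method. We might worry about the two guanines ahead of the targeting sequence, since a 5′ extension can reduce cutting with some guides. Wild-type SpCas9 generally tolerates such a short addition, and half the scorable embryos testing positive shows that this guide works. More importantly, does any penalty cancel? It does, because the later experiment uses the same molecule. Even a twofold loss would already be built into our measured rate, and would matter only if we changed the guide format.

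Next, we compare each embryo with wild-type product. Could they differ for reasons other than editing? A strain polymorphism could create cleavable heteroduplexes, but it should also appear in control embryos from the same stock, and those are all negative. Adding wild-type product also lets us detect embryos carrying the same indel on both alleles. T7 endonuclease I can still miss some single-base changes and low-level mosaics, so we may undercount somewhat. That error is conservative, and it carries over unchanged if we score the later embryos the same way.

Now we need the right denominators. We have 30 positives among 60 scorable embryos, but it took 100 zygotes to get them. We don't know the genotypes of the other 40, so they stay out of the editing frequency while still counting against our yield.

We should therefore report 50% of scorable embryos with detectable editing (30/60, with a 95% interval of roughly 38–62%), which includes mosaics and is not an allele frequency. The yield is 30% per injected zygote, so 50 edited embryos requires 50/0.30, or about 167 zygotes. That reaches the target only about half the time, so we should plan on roughly 200, expecting about 60 edited embryos.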